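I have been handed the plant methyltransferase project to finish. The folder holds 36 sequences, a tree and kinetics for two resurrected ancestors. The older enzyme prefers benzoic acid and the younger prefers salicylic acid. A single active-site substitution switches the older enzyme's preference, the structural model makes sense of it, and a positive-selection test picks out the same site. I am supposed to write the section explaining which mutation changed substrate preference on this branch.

What do I actually know? The substitution is sufficient. That it happened on this branch is an inference from 36 tips. If those plants acquired a useful residue separately, the reconstruction could have pushed it back into their common ancestor. The kinetics and structure would look just as convincing, and the selection test relies on the same alignment.

So my first job is collecting every usable homolog, transcriptomes included, with particular attention to the earliest splits inside each lineage and to close outgroups. Then I'll redo the tree, both ancestors and the substitution list. I want the site's posteriors at each node, its number of origins, and a subsampling check that its position settles. If the codon needs several nucleotide changes, I'll look for intermediate residues, though distance alone disproves nothing.

Next I'll assay the updated candidates and their combinations in the updated older enzyme, starting within about 10 Å of the substrate at sites most descendants retain. Our favourite may survive, or a weaker change may fit the history better. For now, my draft will claim sufficiency and say that the timing rests on present sampling.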